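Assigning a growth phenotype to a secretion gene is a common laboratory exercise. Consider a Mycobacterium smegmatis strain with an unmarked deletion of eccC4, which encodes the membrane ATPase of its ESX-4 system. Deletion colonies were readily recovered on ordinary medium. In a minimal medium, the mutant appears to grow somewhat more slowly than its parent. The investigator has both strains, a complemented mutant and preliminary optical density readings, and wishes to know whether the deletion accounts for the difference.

The usual approach is to compare growth of the parent, mutant and complemented mutant. Its weakness is that growth curves may not reveal a background defect that shapes the result. This matters particularly for ESX-5 core genes in slow-growing mycobacteria. Those genes are normally essential unless the outer membrane leaks, so isolating a mutant selects for envelope defects, even in cells that retain the lipid PDIM. Such strain sets first need an ampicillin sensitivity test.

Here the organism is M. smegmatis, a fast grower with no ESX-5 system, and the deleted gene is dispensable. Recovering the mutant did not require a leaky envelope, so the ordinary comparison is appropriate.

1. Confirm the deletion by PCR across the locus, and confirm that the complementing copy is expressed. Give the parent and mutant the empty vector so that all strains can be grown alike.
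2. Start at least three independent cultures of each strain from low-passage stocks, and grow them to mid-exponential phase.
3. Wash the cells in the minimal medium and inoculate at the same optical density. Keep volume, temperature, shaking and detergent concentration identical.
4. Read OD600 at regular intervals until growth levels off. Check selected points with colony counts, and inspect the cultures for clumps, which distort both measurements.
5. For each culture, plot the natural logarithm of the blank-corrected OD600 against time. The slope of the straight portion is the growth rate, µ, and the doubling time is ln(2)/µ.
6. Compare the rates among strains, treating each independent culture as one replicate.

If the mutant is reproducibly slower and complementation restores the parental rate, attribute the phenotype to eccC4 under these conditions. If the complemented strain stays slow, examine expression of the added copy, effects on neighboring genes and secondary mutations before making that claim.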